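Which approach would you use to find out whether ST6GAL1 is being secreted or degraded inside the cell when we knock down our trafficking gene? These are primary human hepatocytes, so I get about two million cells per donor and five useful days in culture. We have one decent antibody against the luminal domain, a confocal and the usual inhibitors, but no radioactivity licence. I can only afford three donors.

I'd blot matched medium and lysate, with and without degradation inhibitors. ST6GAL1 is normally shed by cleavage near its membrane anchor, so your luminal antibody should detect both forms.

1. Plate eight collagen-coated 24-well wells per donor at about 200,000 cells each, keeping the remainder for imaging and confirming knockdown. Transfect control or targeting siRNA once attached.
2. About 72 hours later, wash and add 250 µl of serum-free, albumin-free medium. Give each siRNA group DMSO, 100 nM bafilomycin, 100 µM leupeptin plus 10 µg/ml each of E64d and pepstatin, or 5 µM MG132, for about eight hours.
3. Clear the medium, reserve a little for an LDH leakage assay, and TCA-precipitate the rest. Blot known fractions of medium and lysate on an uncut membrane.
4. Compare knockdown with control within each donor.

A higher medium-to-lysate ratio with more in the medium indicates secretion. Preferential rescue by protease inhibitors indicates lysosomal degradation, while MG132 rescue suggests the proteasome. Don't rely on bafilomycin alone, because it may hold the enzyme in the Golgi, whichever route it would normally take. For imaging, give the protease inhibitors for 24 hours instead and co-stain for LAMP1, though a negative result won't exclude lysosomal delivery.

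Test the antibody on concentrated HepG2 medium before using a donor. If the signal is weak, collect for 24 hours without inhibitors or immunoprecipitate it. If neither route explains the loss, check ST6GAL1 mRNA.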